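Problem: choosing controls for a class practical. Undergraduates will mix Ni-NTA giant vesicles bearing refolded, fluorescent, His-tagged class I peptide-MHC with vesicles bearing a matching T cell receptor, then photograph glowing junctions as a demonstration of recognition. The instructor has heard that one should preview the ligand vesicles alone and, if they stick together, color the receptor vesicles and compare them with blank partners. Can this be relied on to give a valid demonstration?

Image the ligand vesicles alone first, at the loading students will use. This kind of peptide-MHC forms glowing junctions by itself, which students would otherwise mistake for recognition. Divide junction brightness by the two free membranes' summed brightness. Exceeding both a lipid dye and CD58-only vesicles shows self-binding. Coloring the partners won't stop the sticking, but it reliably identifies which junctions to score, and blank partners show what happens without receptor. Have students score only two-color pairs, and teach with this batch if receptor partners give clearly more enrichment than blanks.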